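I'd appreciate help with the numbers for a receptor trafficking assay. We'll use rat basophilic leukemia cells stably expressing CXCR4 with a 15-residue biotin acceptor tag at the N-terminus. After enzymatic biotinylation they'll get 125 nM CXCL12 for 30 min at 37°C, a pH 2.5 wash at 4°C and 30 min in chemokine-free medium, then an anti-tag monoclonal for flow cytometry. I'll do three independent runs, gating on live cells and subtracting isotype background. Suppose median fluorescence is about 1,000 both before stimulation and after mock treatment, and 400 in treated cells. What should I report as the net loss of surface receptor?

I get 400/1,000, or 40% of the signal remaining, taking these as background-subtracted values. Before calling the rest receptor loss, I want to consider whether the antibody sees the tag equally well in both samples.

CXCL12 binds partly to the receptor's N-terminus, so it could obstruct a nearby tag. To explain this drop, though, it would have to remain on at least 60% of surface receptors at staining. A pH 2.5 wash is a standard way to strip bound chemokine, and another 30 minutes without ligand allows further dissociation, so I expect little masking. Could acid or biotinylation alter the epitope instead? Assuming the mock cells receive the same labelling and washes, their unchanged signal of 1,000 rules out any substantial effect on this comparison.

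I would report about 60% net loss of surface CXCR4 relative to mock, after 30 minutes with 125 nM CXCL12 and 30 minutes of chemokine-free recovery. Calculate 100 × (1 − treated/mock) for each run, then give the mean and standard deviation. The word "net" matters because the antibody also counts receptors that recycle or newly reach the surface, so the total fraction internalized may have been higher.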